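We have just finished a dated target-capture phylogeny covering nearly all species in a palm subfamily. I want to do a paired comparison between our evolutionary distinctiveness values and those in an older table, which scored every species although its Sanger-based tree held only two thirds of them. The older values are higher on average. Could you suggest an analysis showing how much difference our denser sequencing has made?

Split the pairs by where the older value came from before crediting the sequencing. A third of those values must have been imputed, and they could account for most of the gap. Omitting relatives does raise distinctiveness, yet scores calculated on a partial tree may shift little overall.

Find the rule the authors used. Expect genus or family means to overshoot by around two fifths, and sharing out relatives' scores to undershoot by a third to a half. A hybrid can average out well and still miss for species that were really absent.

Next, hold your molecular topology fixed, constrain the remaining unsampled palms to their genera, and sample complete dated trees. For each species, calculate Σ(L/n) from root to tip, where L is branch length and n is the number of descendant species, and take the median across trees.

Plot old against new, and report median log(old/new) separately for imputed and tree-derived values. If the tree-derived group also leaves the 1:1 line, investigate dating and sampling. Evidence for this pattern is limited and mixed, so let that plot decide whether it applies to palms.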